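One measurement cannot separate molecules that happen to share its value.

Cells making the antigen-binding part of an antibody sometimes secrete pairs of heavy chains alongside proper heavy–light pairs. Both weigh about 50 kDa, so a gel suggests a pure product although some of it cannot bind its target.

Enzymes that alternately add neutral and charged units to a chain pose a related problem. The additions can have cancelling effects on an anion-exchange column, leaving short products hidden in the starting peak. Each mixture passes for a single substance.

**Exercise**

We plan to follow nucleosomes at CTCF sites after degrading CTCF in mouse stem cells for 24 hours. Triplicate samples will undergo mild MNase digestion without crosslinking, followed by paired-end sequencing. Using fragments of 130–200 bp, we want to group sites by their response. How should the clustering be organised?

**Solution**

The length window corresponds to the gel band or column peak, and whatever shares it becomes indistinguishable before clustering starts. Occupied sites can yield 122–137 bp fragments, probably including DNA sheltered by CTCF complexes. If a nucleosome replaces the factor, one contribution falls as another rises, and a responsive site may be grouped with unchanged ones.

Split the data first. Use 162–188 bp for flanking nucleosomes and 122–137 bp for central signal, leaving out the familiar 147 bp class between them. This pattern may not hold everywhere, as labs report different particles, so confirm it on a length-by-position plot of untreated cells. Cluster on untreated central signal, then display both classes for those same clusters after depletion. Because fragile nucleosomes may also sit centrally, label clusters only after CTCF ChIP in both conditions and H3 ChIP following mild and heavier digestion.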